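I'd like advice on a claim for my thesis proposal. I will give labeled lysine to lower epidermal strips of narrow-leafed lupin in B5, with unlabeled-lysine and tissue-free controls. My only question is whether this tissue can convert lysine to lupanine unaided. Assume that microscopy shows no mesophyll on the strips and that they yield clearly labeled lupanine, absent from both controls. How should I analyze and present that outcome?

Present it as showing that isolated lower epidermis can make lupanine from lysine.

The danger with this assay comes when a strip yields nothing. Peels of a high-alkaloid cultivar lose the great bulk of their alkaloids within six hours in B5 feeding medium, so a blank result could conceal an active tissue. You would then need to label intact leaves before dismissing the epidermis.

Your premise is labeled product from strips free of mesophyll. No neighboring tissue is there to supply it, and losing some lupanine cannot create label in what remains. Isolated feeding is the right design for that question.

Confirm the product's retention time and fragmentation against a lupanine standard, allowing for the isotope shifts. Show the labeled signal for independent preparations alongside both controls, and include the micrographs. Keep the claim to capacity, since the amount recovered need not reflect production in an attached epidermis.

Go ahead with the strips, and accept that positive outcome as your answer.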